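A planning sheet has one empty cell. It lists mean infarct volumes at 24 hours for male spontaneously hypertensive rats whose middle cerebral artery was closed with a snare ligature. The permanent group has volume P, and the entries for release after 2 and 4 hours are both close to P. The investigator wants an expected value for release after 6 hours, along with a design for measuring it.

Begin with the two things that returning blood can do. Let S(t) be the volume saved by release at time t, and H(t) the measured volume added by it. Then V(t) = P − S(t) + H(t).

1. Interpret the existing entries. V ≈ P means that S ≈ H, most simply because both are small. Extending the plateau assumes that H stays small, which the early entries cannot establish. Nothing in the equation makes P an upper limit.

2. Supply the late term. Once rescue is exhausted, V ≈ P + H. Algebra cannot give H, but a working estimate for this model at 6 hours is half of P. Therefore enter **V(6) ≈ 1.5P**. Leakage through an injured blood-brain barrier is a possible, unproven cause. Intermediate and later times need their own pilots.

3. Derive the controls. Estimating H requires concurrent permanent and 6-hour groups. Isolating a drug effect requires vehicle animals released at 6 hours, since a comparison with P mixes that effect with H.

4. Remove other differences. Confirm reflow by eye, match anesthesia and feeding, check glucose before release, and measure everyone 24 hours from occlusion onset.

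5. Allow for edema. Swelling inflates the lesion, so use V = Σ (contralateral hemisphere area − surviving ipsilateral area) × slice thickness. Do not expect this to eliminate H. Separately report the contralateral to ipsilateral hemisphere ratio, which drops below 1 with swelling.

6. Size the groups. Use n ≈ 16 × (SD / difference)² + 1 for 80 percent power at two-sided 5 percent, starting with an SD of 40 to 45 mm³, then allow for exclusions.

7. Check the outcome. If V exceeds P, examine swelling and shams before faulting surgery. If they match, verify reopening.

The factor of 1.5 rests on slender evidence, and results elsewhere are mixed, so confirm it locally. It may include residual edema and does not establish greater long-term loss.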